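It is easy to read "salt weakens antifungal peptides" as permission to multiply every dose by one factor when moving from buffer to growth medium. Some peptides lose no potency, probably in part through salt tolerance, so a supposedly mild dose stops growth altogether.

Colloid chemists can err the other way. Hard-sphere scaling from long polymer chains greatly underestimates how much short polymer will clump coated beads, possibly because small coils enter the coating. Both fields trust a conversion beyond the cases that support it.

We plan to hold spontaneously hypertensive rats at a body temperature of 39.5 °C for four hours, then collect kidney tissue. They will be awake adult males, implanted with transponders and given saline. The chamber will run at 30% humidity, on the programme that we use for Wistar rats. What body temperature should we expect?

Here too, a number obtained in one group is applied to a relative, which silently assigns it the first group's properties. The programme is the dose multiplier, and strains, like peptides, may respond unequally. If these rats settle further above air temperature than Wistars, heat injury could pass for hypertensive kidney damage.

Do not count on 39.5 °C. Among mice, C57BL/6J needs a 38.5 °C chamber, whereas C58/J needs 33.5 °C and exceeds 40 °C at the higher setting, despite resting cooler. In rats this is only a suspicion, for a pilot to settle. Unlike a dilution series, that pilot must approach from below, with limits agreed with the veterinarian.

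1. Start two or three rats about five degrees below the Wistar setting.
2. Read temperatures every five minutes, adding 0.5–1 °C only after a plateau below target.
3. Turn down near 40 °C, and remove and cool any rat at 40.5 °C or in distress.
4. Accept a setting when every rat stays within 39–40 °C.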